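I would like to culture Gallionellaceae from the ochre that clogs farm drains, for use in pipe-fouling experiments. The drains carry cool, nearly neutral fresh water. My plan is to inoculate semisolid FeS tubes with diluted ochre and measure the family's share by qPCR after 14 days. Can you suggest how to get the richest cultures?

Also try casting FeS to one side of plain agarose, leaving a shelf under liquid. From Gallionellaceae-rich spring mats, this gives a large majority at high dilution, against under a tenth in semisolid tubes. For drains, the benefit is unsettled.

Run both designs in duplicate with identical dilutions, equal volumes of drain-matched medium, and uninoculated blanks. Compare whole-tube copies and shares at day 14, counting only increases well beyond the inoculum. Identify any isolates, which may not represent the dominant lineage. Adopt the shelf if it wins beyond duplicate scatter, and otherwise keep semisolid.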